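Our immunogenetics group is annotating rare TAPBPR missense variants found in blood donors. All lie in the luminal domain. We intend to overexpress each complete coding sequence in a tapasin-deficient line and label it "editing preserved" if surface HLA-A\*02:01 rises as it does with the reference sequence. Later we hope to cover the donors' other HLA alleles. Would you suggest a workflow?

That rule could label defective editors as normal. Natively anchored TAPBPR restores HLA-A\*02:01 even with the TN6 mutations that prevent binding to folded MHC-I, probably because it still chaperones immature molecules.

Instead, send each luminal domain to the surface using the HLA-G transmembrane domain. Subtract empty-vector fluorescence and divide by the similarly corrected reference fusion. Require a TN6 fusion to score around zero before inferring editing. Check total and surface expression, and verify annotations with purified ectodomains. Evidence beyond HLA-A\*02:01 is limited, so repeat the controls for every allele. Even the wild-type fusion cannot rescue HLA-A\*01:01.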